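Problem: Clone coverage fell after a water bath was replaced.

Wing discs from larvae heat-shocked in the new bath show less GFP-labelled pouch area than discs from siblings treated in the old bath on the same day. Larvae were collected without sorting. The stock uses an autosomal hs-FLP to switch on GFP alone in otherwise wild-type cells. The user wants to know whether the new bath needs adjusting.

Measure the temperature inside a vial in each bath throughout the heat shock, because weaker heating induces fewer clones. Correct any difference, repeat the induction side by side, and compare labelled area divided by pouch area.

Unsorted larvae cause trouble when clones are Minute, since those cover substantially less of the pouch in males despite similar border apoptosis. These clones express only GFP and are neutral. Neutral clones show no known sex gap, and autosomal FLP has the same copy number in both sexes, so the pooled comparison is appropriate.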